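A marker is known to be specific only among the cells against which it has been checked.

The breathless enhancer is a standard label for the airways of fly embryos, yet its reporter also lights up the midline and other tissues. A microscopist looks past these, but a sorter collects anything bright, so the resulting "airway" profile contains other tissues' genes.

Likewise, the driver Atoh1-CreERT2 labels touch-sensing Merkel cells in mouse skin, but can label mostly other cells in the mouth. These also respond to pressure, and Merkel cells get the credit. In both cases, genuine measurements acquire the wrong name.

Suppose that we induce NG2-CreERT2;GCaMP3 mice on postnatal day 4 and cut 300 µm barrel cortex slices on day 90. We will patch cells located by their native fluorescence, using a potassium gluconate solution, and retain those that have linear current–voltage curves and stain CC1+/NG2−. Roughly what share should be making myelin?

The question asks us to infer identity from indirect signs, which will admit any population that bears them. Here the staging rule corresponds to the enhancer or driver, and the unintended population is premyelinating oligodendrocytes, already linear and CC1+/NG2−. Answering "most" would overstate maturity.

A further fact could not be guessed from either comparison: GCaMP3 fluorescence fades as these cells mature, for unknown reasons, so the eye probably passes over myelinating cells. Expect few or none, even at day 90. The retained cells are most likely differentiating and negative for myelin basic protein (MBP). Fill them with biocytin, stain for MBP, and call a cell myelinating only if its filled processes continue into MBP-positive sheaths.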